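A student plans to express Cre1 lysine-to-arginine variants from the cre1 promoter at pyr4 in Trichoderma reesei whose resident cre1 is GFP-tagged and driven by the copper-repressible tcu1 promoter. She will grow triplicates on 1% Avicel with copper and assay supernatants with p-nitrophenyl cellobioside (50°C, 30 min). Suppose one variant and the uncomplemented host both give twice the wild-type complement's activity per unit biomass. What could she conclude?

My first question is how much normal Cre1 remains with copper present, since repression of tcu1 needn't be complete and existing protein must decay or be diluted. A tenfold to hundredfold increase in biomass would leave roughly 10% to 1% of the starting protein even without degradation, so carryover should fade. Continued leak could persist, but I can set its effect against the controls. If it supplied enough Cre1 for full repression, the uncomplemented host would resemble the wild-type complement. Instead, it gives twice the activity. Any leak is shared by the strains and would tend to narrow that gap, so it is an unlikely source of the variant's high activity. It does mean that the host may fall short of a true null.

I also wonder whether the assay could flatten two different high values into an apparent match. With substrate at roughly 1 mM, a readable 50 µM of nitrophenol represents only 5% conversion, and these cellulases tolerate 30 minutes at 50°C well. Undiluted supernatant could exceed the linear range or suffer cellobiose inhibition, but agreement between two dilutions would settle that, and nothing here suggests a plateau.

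Then I consider the denominator. Leftover Avicel from a starting 10 g/l could rival a few grams per litre of mycelium, so biomass needs a measure such as intracellular protein. With that usual precaution, I see no reason for it to create this pattern.

I would conclude that the variant fails to complement, behaving as a loss of Cre1 function in restraining cellulase activity under these conditions. The wild-type complement shows that expression from pyr4 works. She cannot yet attribute the defect to a lost lysine modification, because the substitution could also impair stability, nuclear entry or DNA binding. I would check the variant's abundance and localization next.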